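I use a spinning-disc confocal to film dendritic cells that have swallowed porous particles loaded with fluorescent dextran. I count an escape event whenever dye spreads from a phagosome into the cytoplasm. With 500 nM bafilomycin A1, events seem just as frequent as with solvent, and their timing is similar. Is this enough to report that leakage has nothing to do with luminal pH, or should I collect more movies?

More movies won't settle it, because you don't know the pH at which those phagosomes leaked. Even that dose can leave a mild acidification that might trigger escape. For now, you can say only that strong acidification appears unnecessary. Labs have had mixed experiences here, so test your cells.

Put pHrodo on matching particles and track fully internalised ones for the whole movie. Divide the rise from starting fluorescence under bafilomycin by the corresponding rise under solvent. Anything reliably above zero indicates residual acidification, however dim the treated images look. For actual pH values, calibrate with ionophores in known buffers.

Then film solvent, bafilomycin and ammonium chloride chambers in one session. Use the least base that prevents the rise, include it in every medium change, and confirm that cytosolic dextran remains detectable. Try particles with less dextran too, since event counts can hide smaller releases.

If leakage continues under both treatments with neutrality confirmed, acidification is dispensable within your detection limit. If only ammonium chloride stops it, mild acidity may matter, but the base also swells compartments and changes trafficking.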